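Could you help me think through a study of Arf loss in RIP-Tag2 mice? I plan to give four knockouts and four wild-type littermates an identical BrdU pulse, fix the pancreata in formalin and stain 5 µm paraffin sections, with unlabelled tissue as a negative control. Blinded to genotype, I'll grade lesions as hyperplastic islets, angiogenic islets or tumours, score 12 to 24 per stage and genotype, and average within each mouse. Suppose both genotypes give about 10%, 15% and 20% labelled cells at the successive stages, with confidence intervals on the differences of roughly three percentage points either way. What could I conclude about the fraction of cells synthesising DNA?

I'll follow the BrdU from the syringe to the percentage. It enters the circulation, much is broken down by the liver, and some reaches islet cells, where those replicating DNA incorporate it. Could delivery differ by genotype? Poorly perfused tumour cores might receive less, but islet lesions are generally well vascularised, and I'm counting nuclei as positive or negative. Delivery would have to fall below detection in many cells, and by just enough to cancel a real increase, which seems unlikely.

Once incorporated, the label stays in DNA. Over a short pulse, few labelled cells will divide or die and be cleared. Fixation and embedding retain that DNA while free BrdU washes away. Denaturation exposes it to antibody, and sectioning samples the nuclei similarly in both groups. The unlabelled control checks background, while the rise from 10% to 20% shows that the assay can register differences.

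What gets left behind is every cycling cell outside S phase. I wonder whether that could hide an effect of Arf loss. If S phase and the whole cycle shortened proportionally, cells could divide faster with the same labelling index. That would matter for a claim about division rate, but your question concerns the fraction synthesising DNA, which is what BrdU measures.

Finally, the nuclei become lesion scores and then mouse averages. Matching by stage leaves out how many lesions reach each stage and how soon, so Arf loss could accelerate progression without changing these percentages. That leaves the within-stage comparison intact.

I would conclude that the fraction of cells synthesising DNA rises with stage and is similar in both genotypes, with no detectable effect of Arf loss. With intervals calculated across mice, your data argue against differences larger than about three percentage points, roughly 30% of the hyperplastic value and 15% of the tumour value. Smaller differences remain possible.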